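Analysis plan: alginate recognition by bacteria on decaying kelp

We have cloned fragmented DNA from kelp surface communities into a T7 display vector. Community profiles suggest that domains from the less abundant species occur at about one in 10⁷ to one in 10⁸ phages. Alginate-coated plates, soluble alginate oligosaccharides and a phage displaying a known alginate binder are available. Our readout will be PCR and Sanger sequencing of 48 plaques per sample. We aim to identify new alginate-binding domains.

Selection length matters most, and we will budget eight rounds. Although each phage displays several copies of its insert, net enrichment on glycans may be only 10- to 15-fold per round. Stopping at three to retain diversity would leave our rarest targets at roughly one in 30,000 or fewer.

1. We will calculate rounds as n = log(target odds / starting odds) / log(E), with odds of f/(1−f) for clone fraction f. E is enrichment per round, including amplification. Moving from 10⁻⁸ to 10% requires about six rounds at E = 15 and seven at E = 10.

2. Because these values have little evidence behind them, we will dilute our control into insertless phage at 10⁻⁴, 10⁻⁶ and 10⁻⁸, follow it by plaque PCR, and revise n using the observed E.

3. Input will be about 3,000 copies per library clone. Binding will run overnight at 4°C in round one and for two hours at 37°C subsequently. Wells will receive six washes with Tween-containing buffer and three without.

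4. The blocker will switch between 3% BSA and 5% skim milk every two rounds to discourage phages that bind either.

5. We will elute with alginate oligosaccharides for one hour at 37°C, titer a small aliquot, amplify the remainder and archive every round.

6. Recurring insert sizes, confirmed by sequencing, will count as enrichment, whereas titer alone will not. A clone appears among 48 plaques with probability 1−(1−f)^48, so an early absence of repeats will not end the selection.

7. Candidates will be purified and tested in a multivalent assay against several glycans. Affinities may be weak, some candidates may not bind, and the eluent does not establish specificity.

The final pool may contain only a few sequences, mainly from abundant species. Further rounds will not recover clones that competitors outpace, so we will not treat the results as a complete inventory.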